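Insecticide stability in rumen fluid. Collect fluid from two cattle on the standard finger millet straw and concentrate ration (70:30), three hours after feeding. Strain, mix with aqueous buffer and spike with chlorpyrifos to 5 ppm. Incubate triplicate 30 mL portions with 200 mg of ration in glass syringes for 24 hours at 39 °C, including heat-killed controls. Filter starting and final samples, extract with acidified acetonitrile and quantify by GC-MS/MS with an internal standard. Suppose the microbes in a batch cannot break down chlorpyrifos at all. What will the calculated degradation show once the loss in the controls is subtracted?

Chlorpyrifos is strongly hydrophobic and partitions onto feed particles, microbial cells and filters. Because samples are filtered before extraction, the assay measures only what passes into the filtrate, and that can fall substantially without any breakdown. The heat-killed controls contain the same fluid and ration and go through the same incubation and filtration, so they also register this loss, along with any slow chemical hydrolysis.

The subtraction would mislead if live and killed mixtures bound very different amounts. Heating alters cells, and live microbes digest some of the ration. However, dead cells still take up hydrophobic compounds, and fermentation mainly removes carbohydrate, leaving most of the lignin, waxes and lipid that do the binding. Any mismatch should therefore be modest beside the shared loss.

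For a batch unable to break down chlorpyrifos, live and killed syringes will show similar declines over 24 hours. The calculated degradation will be approximately zero, with small positive or negative values possible, and should be recorded as no detectable microbial degradation.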